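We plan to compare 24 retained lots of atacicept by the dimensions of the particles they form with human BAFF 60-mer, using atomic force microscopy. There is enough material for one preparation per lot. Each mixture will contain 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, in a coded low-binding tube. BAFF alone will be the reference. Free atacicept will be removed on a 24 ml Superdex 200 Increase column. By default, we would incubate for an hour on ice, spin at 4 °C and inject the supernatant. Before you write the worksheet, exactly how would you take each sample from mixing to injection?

The first step is to count binding sites. At about 17 kDa per subunit, BAFF supplies roughly 180 µM sites on 3 µM particles. Atacicept, at about 73 kDa, is roughly 410 µM and carries two TACI domains, giving a four- to fivefold excess of domains. With a typical association rate, binding at these concentrations takes seconds, so an hour adds little occupancy.

Dissociation of the 60-mer is mainly a concern at acidic pH, and pH 8.2 protects against it. Adsorption is negligible at these concentrations in low-binding tubes. The column should also comfortably separate megadalton complexes from free atacicept, although single particles and soluble clusters will elute together near the void.

Cross-linking is harder to dismiss, because a bivalent receptor and a 60-valent particle can form a lattice, as in a precipitin reaction. Excess atacicept and binding of both arms to one particle oppose this, but even a few bridges among 60 sites can build a network. Adding atacicept to BAFF would pass through equivalence, where bridging is greatest. Standing allows clusters to grow, and cold often lowers the solubility of such complexes. The spin would then discard them, leaving an unrepresentative supernatant with no second preparation available. The BAFF-only reference would reveal none of this.

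How much would actually precipitate is uncertain, but the hour on ice risks irreplaceable samples for little benefit. Each sample should therefore be prepared singly, at room temperature, once the column is equilibrated and ready. BAFF is added to the full amount of atacicept with prompt, gentle mixing. After one minute, the mixture is checked for haze, spun for two minutes at about 15,000 g at room temperature, and injected immediately, with any pellet retained. The reference follows the same timing. Before any retained lot is opened, one rehearsal with expendable atacicept should confirm that most of the BAFF is recovered in the complex peak.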